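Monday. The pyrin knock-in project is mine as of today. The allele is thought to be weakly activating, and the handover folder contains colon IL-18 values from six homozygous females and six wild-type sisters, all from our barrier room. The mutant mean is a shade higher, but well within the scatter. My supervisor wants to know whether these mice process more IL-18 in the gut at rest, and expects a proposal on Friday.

The obvious move is to add mice, or to provoke them with a stimulus. But extra sisters would all have the same bacteria driving up their IL-18, and a challenge could push both genotypes up equally. I need to lower the background. Germ-free wild types should have next to no gut IL-18, leaving any output sustained by the mutation exposed.

So Friday's proposal is embryo transfer into germ-free fosters, followed by heterozygote crosses and regular sterility testing. That costs several months, so I'll measure serum IL-18 first for supporting evidence. Antibiotics are tempting, but partial depletion would leave another negative uninterpretable.

I'll take whole colon and ileum from both genotypes in the isolator, plus matched barrier mice, and run them side by side, corrected for weight. The test is whether the genotype gap grows when microbes are absent. Individual blots must show a heavier mature band before I call it processing.

I can't assume this transfers to pyrin, as the support is thin and comes from another sensor. My allele might even need bacteria. The barrier groups stay, and they'll also tell me whether the wild-type baseline really dropped.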